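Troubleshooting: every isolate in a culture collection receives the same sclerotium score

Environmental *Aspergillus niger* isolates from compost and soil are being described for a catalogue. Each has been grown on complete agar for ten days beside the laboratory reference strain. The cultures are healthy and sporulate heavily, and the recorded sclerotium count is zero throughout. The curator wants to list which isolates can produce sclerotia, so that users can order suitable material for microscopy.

Retest the isolates on malt extract agar with 1% (v/v) Triton X-100, or 10 mL per litre, before listing any as nonproducers. Strains that are bare on ordinary plates can form abundant sclerotia this way. Change the base as well as adding detergent, because induction fails on complete and minimal media.

Spread 25–100 conidia per 9 cm plate and incubate at 30°C under consistent lighting. Include detergent-free plates and the reference strain. Examine colony margins under a stereomicroscope on day 6 and again on day 14. Record sclerotia per well-separated colony, the fraction of colonies bearing them, colony density and colony size. Repeat in about three independent runs, comparing within each.

Many wild isolates respond, but the evidence is qualitative and strains vary. If the reference stays bare, the run's zeros are uninformative. If an isolate stays bare or grows poorly, try 0, 0.05, 0.1, 0.5 and 1% Triton and a second permissive base, such as oatmeal agar. Catalogue positives with the conditions used, and negatives as "not observed under these conditions".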